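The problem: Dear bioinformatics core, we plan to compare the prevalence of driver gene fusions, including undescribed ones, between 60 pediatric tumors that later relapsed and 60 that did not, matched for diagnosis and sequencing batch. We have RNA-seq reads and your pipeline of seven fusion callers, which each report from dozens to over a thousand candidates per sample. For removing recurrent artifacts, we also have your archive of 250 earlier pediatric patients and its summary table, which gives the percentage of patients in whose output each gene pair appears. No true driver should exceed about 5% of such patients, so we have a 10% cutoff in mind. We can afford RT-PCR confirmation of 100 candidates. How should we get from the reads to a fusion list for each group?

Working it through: The natural route is to run all seven callers, keep candidates on which several agree, and remove gene pairs exceeding 10% in the archive. Unequal artifact loads could distort that comparison, but matching for diagnosis and batch largely answers this. Agreement alone cannot suffice, because callers working from the same reads share mistakes, so a recurrence filter is needed.

Could that filter remove a driver? Sampling variation is an unlikely cause, since a 5% fusion should occur in about 13 of 250 patients and very rarely in more than 25. However, the 5% describes patients whose tumors carry a fusion, whereas the table counts patients whose output mentions a gene pair. With up to a thousand or more candidates per caller, these quantities could differ greatly. One permissive caller might report a pair from a few mismapped reads in a third of patients, while three patients have the real fusion with overwhelming support. From general knowledge of these tumors, drivers involving repetitive loci such as DUX4 or IGH are plausible casualties.

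A list of protected known drivers would not save undescribed ones. Nor would RT-PCR of surviving candidates reveal what had been deleted. Equal filtering of both groups offers little comfort either, since the lost fusion might be the one that distinguishes them. How often this would happen is unknown, but the risk is credible, and the archive allows it to be reduced without new sequencing.

The decision is therefore to keep the 10% cutoff but rebuild the table. Run the callers on all 120 tumors, harmonize gene names and breakpoints, and require a fixed standard of evidence, such as two callers and three distinct junction reads. Apply that same standard to the archive, count patients per junction, and remove only junctions still exceeding 10%. Blind to outcome, rank the survivors by support and oncogenic plausibility, and spend the 100 RT-PCR assays mainly on undescribed candidates. Then split the final list by group and compare the proportions of patients carrying drivers, preserving the matching.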